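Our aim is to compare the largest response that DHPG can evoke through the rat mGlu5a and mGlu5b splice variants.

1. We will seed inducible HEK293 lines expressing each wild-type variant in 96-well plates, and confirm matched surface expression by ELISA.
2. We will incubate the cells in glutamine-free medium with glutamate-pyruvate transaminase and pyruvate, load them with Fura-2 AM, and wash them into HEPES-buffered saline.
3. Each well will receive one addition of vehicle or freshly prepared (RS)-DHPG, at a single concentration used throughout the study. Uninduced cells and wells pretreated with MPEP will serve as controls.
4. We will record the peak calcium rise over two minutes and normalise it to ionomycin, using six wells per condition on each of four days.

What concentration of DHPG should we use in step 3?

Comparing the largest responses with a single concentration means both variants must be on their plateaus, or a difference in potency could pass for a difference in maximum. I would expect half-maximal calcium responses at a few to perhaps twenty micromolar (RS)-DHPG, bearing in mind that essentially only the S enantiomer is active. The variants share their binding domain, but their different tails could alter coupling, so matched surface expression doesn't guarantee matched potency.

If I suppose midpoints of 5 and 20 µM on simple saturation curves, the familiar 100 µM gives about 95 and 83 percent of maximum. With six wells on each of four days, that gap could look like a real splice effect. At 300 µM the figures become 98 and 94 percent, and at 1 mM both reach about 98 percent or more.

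Is there any reason here to need that last step? A millimolar dose would matter if the midpoint lay near 100 µM, as it might when a drug must penetrate tissue or the measured effect requires strong, sustained receptor activation. These cells are a directly bathed monolayer expressing wild type receptors, and the readout is an immediate, amplified calcium peak that usually levels off before every receptor is occupied. My 20 µM case is therefore pessimistic, and even then 300 µM leaves only a few percent between the variants.

The outline already covers the usual ways of losing potency. Fresh DHPG limits oxidation, while the transaminase treatment and single addition limit prior desensitisation. The uninduced and MPEP wells will show whether the signal comes through mGlu5.

The customary range of 100 to 300 µM should therefore be close to saturating for both variants. I would take its upper end, using a final concentration of 300 µM (RS)-DHPG in step 3, and run the study as written.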